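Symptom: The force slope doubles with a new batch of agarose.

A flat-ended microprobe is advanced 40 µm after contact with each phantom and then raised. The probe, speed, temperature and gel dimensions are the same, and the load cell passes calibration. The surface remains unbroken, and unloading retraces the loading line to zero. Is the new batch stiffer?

Rising force comes from elastic deformation and, after puncture, from cracking and shaft friction. Inside a gel, blunt tips can form conical cracks that greatly steepen the curve, so such slopes call for dye imaging and a withdrawal check. Labs report mixed results there, so check locally if you ever go deeper.

Here the surface stays intact and loading is reversible, leaving no crack or buried shaft. Compare stiffness as usual: fit the loading slopes at several sites and divide the new batch's mean by the old. The new gel is about twice as stiff.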